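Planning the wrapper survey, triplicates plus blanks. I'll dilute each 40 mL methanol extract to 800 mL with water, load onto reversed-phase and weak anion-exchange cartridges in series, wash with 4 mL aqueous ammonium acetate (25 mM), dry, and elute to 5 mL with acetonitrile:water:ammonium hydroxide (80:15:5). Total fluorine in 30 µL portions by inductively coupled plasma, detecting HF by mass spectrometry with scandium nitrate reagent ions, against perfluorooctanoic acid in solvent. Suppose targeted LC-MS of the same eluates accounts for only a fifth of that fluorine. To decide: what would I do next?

The plasma breaks fluorinated compounds down to give HF, so the response is largely independent of structure and PFOA calibration is appropriate. Could sodium from the wrappers disturb that chemistry? It would have to reach the eluate in quantity, but neither sorbent retains it appreciably, and the ammonium acetate wash clears the residue. A fivefold error from that is implausible.

After blank subtraction, I'd read the missing four-fifths as extractable organofluorine outside my target list. Next, run non-targeted high-resolution LC-MS on the same eluates, looking for CF2 homologous series and paper coating agents such as fluorotelomer phosphate esters. Oxidize an aliquot to estimate precursors, then quantify confirmed compounds and redo the fluorine balance.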